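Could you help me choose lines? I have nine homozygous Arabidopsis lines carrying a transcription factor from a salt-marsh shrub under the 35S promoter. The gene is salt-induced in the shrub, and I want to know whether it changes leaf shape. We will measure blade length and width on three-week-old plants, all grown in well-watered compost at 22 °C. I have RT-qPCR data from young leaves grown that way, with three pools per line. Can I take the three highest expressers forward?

Yes, take those three. A ranking from untreated plants can mislead when the phenotype is scored under stress, because the treatment may lower even a 35S-driven transcript and hide its effect. In that case, you would measure expression with and without the stress and choose on the stressed values. Your leaves will develop in the same ordinary conditions that supplied your RNA, so you already have the relevant measurement. The gene's response to salt in the shrub does not change that.

1. For each pool, subtract the mean reference Ct from the transgene Ct. Average by line and keep the three lowest values, making sure they represent independent transformation events.
2. Grow those lines alongside wild type, with pot positions randomized across trays.
3. Measure the same numbered leaf on every plant, without knowing its genotype, and calculate the length-to-width ratio.
4. Compare each line with wild type, treating the plant as the replicate and allowing for tray differences.

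A similar change across independent lines would support an effect of the gene on leaf shape.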